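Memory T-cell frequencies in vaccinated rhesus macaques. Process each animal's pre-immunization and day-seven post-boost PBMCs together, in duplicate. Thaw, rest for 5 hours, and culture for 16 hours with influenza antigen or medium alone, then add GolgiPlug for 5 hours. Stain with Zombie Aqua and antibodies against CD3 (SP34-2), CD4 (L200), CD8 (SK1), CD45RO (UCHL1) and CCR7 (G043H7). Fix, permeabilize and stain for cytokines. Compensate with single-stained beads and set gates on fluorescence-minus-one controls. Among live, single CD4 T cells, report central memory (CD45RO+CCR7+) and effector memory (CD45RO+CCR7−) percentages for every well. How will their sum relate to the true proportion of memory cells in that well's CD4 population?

The CD45RO clone, UCHL1, was raised against the human protein and does not reliably stain rhesus T cells. This matters because both memory gates require CD45RO positivity. Their sum is simply the UCHL1-positive fraction, whatever CCR7 does, and unstained memory cells will be classed as naive if CCR7-positive or as terminal effectors if CCR7-negative.

The sum will therefore fall far below the true memory proportion and may be close to background, although memory cells normally make up tens of percent of macaque CD4 cells. The controls will not expose the failure. Compensation beads capture the antibody regardless of its specificity, and fluorescence-minus-one controls only locate the negative boundary. Pairing pre-immunization and post-boost samples cannot recover cells missed in both.

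Replace CD45RO before thawing the study samples. Use rhesus-reactive CD95 (DX2) and CD28 (CD28.2), defining naive cells as CD28+CD95-low and total memory as CD95-high, then subdivide memory cells by CD28 and CCR7. Confirm the separation on spare macaque PBMCs taken through the same culture.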